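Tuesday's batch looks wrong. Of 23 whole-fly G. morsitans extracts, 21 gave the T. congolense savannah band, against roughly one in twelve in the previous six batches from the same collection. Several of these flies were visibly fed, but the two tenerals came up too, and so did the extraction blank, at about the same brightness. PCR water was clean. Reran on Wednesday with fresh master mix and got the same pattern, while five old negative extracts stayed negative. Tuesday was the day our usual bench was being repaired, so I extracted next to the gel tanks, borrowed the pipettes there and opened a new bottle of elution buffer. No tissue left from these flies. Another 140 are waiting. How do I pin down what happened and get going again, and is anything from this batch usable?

Tuesday's extracts were almost certainly contaminated during extraction, most likely with savannah amplicon from the gel pipettes. The bench is next likeliest, then the new elution buffer or another reagent opened there. The positive blank and tenerals, with clean water and old negatives, clear the PCR reagents, and blood meals can't explain the blank.

1. Bag Tuesday's extracts and keep them on the post-PCR side, along with every reagent, rack and tip box used there.
2. Clean your usual bench and any equipment that came back with fresh 10% bleach for ten minutes, then rinse with water. Ethanol won't destroy DNA. Change your lab coat too.
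3. Find the source in one PCR. In duplicate, test the suspect elution buffer, unopened buffer, water pipetted repeatedly with the gel pipettes using unfiltered tips, and swabs of their shafts and the bench. Add these templates away from your clean area. Gel equipment will probably be positive regardless, and positive buffer may have been contaminated on Tuesday, so only an unopened bottle can implicate the lot.
4. Meanwhile, run three or four full extraction blanks at your usual bench, using your own pipettes, filter tips and fresh reagents. Discard whatever was opened on Tuesday once tested.
5. If those blanks are clean, restart with about ten flies and two blanks, then return to full batches. If not, move to a room that has never held PCR product, with a new kit and clean pipettes, before risking flies. From now on, freeze half of each homogenate as a backup.

Report all 23 as missing for savannah, including the two negatives, since keeping only those would bias prevalence. About two are probably true positives, but neither band brightness nor sequencing that product will identify them.

The DNA should still serve for unrelated targets such as fly genotyping, symbionts and blood meals. You may also recover T. congolense status using a locus never amplified in your lab, such as gGAPDH with sequencing, provided Tuesday's blank is negative for it. Report that separately, as it is less sensitive.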